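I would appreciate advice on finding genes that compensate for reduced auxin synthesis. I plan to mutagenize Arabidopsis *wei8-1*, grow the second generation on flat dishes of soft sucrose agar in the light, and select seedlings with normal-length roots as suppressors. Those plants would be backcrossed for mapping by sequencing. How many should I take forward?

You would be mapping mostly false suppressors, because unsuppressed *wei8-1* already has nearly normal root length there. Select on vertical 1% agar after three dark days and four in continuous light. The parent then shows severely disturbed gravitropism and meristem degeneration, while wild type stays healthy. The upright position, the stiffer gel or both could be behind the enhancement, so retain both.

Include wild type and unmutagenized parent, and require a clear difference between them. Pick seedlings with healthy, downward-growing roots, and map only those whose progeny pass the same test.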